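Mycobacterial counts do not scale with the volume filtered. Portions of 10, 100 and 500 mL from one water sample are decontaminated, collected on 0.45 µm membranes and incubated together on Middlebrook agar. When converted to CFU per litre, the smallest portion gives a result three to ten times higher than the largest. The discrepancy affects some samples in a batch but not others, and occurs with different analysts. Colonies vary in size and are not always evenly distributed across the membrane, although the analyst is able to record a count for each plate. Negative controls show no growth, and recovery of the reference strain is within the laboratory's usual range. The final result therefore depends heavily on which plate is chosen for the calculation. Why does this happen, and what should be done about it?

The likeliest cause is undercounting on the larger portions, where crowding, surviving background flora and sediment merge or suppress colonies. Next is decontaminant carryover or longer exposure during slow filtration. Clumping can also inflate small-portion results, but usually produces scatter in both directions.

Acid-fast stain each colony type at each volume, since in high-background water most survivors may not be mycobacteria, even when controls pass. Higher heterotrophic counts in affected samples would point towards background flora, in which case try antibiotic-containing agar.

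To distinguish the causes, process affected water at all three volumes, with and without about 50 reference CFU added per portion just before filtration. Include an extra, thoroughly rinsed set. If rinsing restores recovery, carryover is responsible, so rinse routinely and standardise contact time. If recovery still falls with volume, split large portions across several membranes. Erratic replicate 10 mL counts indicate clumping, which shaking with glass beads reduces.

Meanwhile, fix a counting rule: divide total acid-fast colonies by total volume across plates with roughly 10 to 80 well-separated colonies. Where these disagree markedly, report the smallest qualifying volume as an estimate.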